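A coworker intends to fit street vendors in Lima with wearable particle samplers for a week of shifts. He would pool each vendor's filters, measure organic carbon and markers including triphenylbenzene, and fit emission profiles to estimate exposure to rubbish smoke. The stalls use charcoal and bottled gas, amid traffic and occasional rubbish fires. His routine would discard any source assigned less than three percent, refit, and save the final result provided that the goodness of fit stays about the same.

The discard rule needs changing, because a steady goodness of fit does not show that the contributions stayed steady. In chemical mass balance models of Kathmandu Valley winter air, natural gas would fall below his cutoff, at a percent or two of organic carbon. Removing it there raises the garbage estimate by approximately half, even with triphenylbenzene fitted, and the statistics barely register the change.

Personal samples from Lima could respond differently. If they respond similarly, his routine would shift the vendors' estimated exposure and discard the run that reveals it.

He should keep gas in the base model because the stalls burn it. Natural gas is a usable proxy for bottled gas, although the match is unconfirmed. He should then refit each pooled sample without gas, altering nothing else, and compare every source. A reduction in unassigned carbon should not decide between runs, and he should apply no Kathmandu correction factor.

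Where the changes are within model uncertainty, he can report the base run. Where they are larger, he should report both exposure estimates.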